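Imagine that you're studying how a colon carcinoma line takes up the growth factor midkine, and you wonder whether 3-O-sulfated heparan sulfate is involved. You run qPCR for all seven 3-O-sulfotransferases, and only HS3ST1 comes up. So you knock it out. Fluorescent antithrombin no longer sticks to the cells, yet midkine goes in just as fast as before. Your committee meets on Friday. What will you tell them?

Tell them that midkine uptake doesn't need HS3ST1-dependent, antithrombin-binding sites. You haven't tested the other 3-O-sulfated structures.

Why not, with two clean controls? Well, antithrombin is choosy about its motifs, and qPCR reads RNA, which is no inventory of the sugars. The same material can slip past both. You could lose a single structure and keep something like three-quarters of the measurable total. We have little evidence on how typical that is, and the source of the leftover material is unknown, so look in your own line.

Purify heparan sulfate from both genotypes, tracking recovery. Spike in carbon-13 standards for several 3-O-sulfated motifs, cut with heparin lyases I and II, add labeled disaccharides, tag with 2-aminoacridone, and run LC-MS/MS. And please measure the tetrasaccharides! Many of your sites end up there, so an ordinary disaccharide run misses them. Divide each native peak area by its standard's area and multiply by the amount spiked. Now compare the genotypes, species by species and in total. Only what actually disappeared can be called dispensable.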